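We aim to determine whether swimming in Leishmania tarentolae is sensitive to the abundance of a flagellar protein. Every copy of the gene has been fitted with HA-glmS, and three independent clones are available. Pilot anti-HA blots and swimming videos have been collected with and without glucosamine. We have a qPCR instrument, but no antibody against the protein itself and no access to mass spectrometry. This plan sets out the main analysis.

The reference for expression and swimming will be the unmodified parent. Untreated clones are insufficient because the insertion may itself alter expression, so an apparently deep knockdown could leave almost the normal amount.

Parent and clones will each be sampled with and without glucosamine, at matched growth phase, in three biological replicates. Since the parent has no HA, we will use efficiency-corrected RT-qPCR within the unaltered coding region, normalised to a stable reference gene. RNA will be reported as a proxy for protein.

The primary expression outcome will be W = B × r, where B is the untreated clone divided by the untreated parent, and r is the treated clone divided by the untreated clone. All three will carry confidence intervals. The treated parent will reveal any effects of glucosamine alone.

If B is close to one, within-clone comparisons will stand. If B is high and treatment improves poor swimming, we will suspect overexpression. Normal swimming with W near one will be considered inconclusive, and even a low W will not establish dispensability.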